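The brightest cells in a transport assay carry the most fluorescent cargo, and they show most clearly that depleting the export protein SEC23A slows delivery. Dim cells cope, probably because a sister protein can handle their traffic.

An altered protein can also seem sound when heated in buffer, yet fail early in a cell-like concentration of polymer, probably through changed folding and self-association. In each case, easy conditions conceal a real deficit.

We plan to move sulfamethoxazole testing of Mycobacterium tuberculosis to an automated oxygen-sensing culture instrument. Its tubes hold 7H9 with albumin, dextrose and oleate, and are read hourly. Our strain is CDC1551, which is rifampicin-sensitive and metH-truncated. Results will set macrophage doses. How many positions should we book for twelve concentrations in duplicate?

The count assumes that one undemanding medium represents the host, although a defect can stay silent while its backup operates. Like the sister protein, the methionine synthase MetE covers for defective MetH. Vitamin B12, missing from these tubes but seemingly available inside cells, represses MetE, trapping folate and heightening sulfonamide susceptibility. The instrument will therefore probably overstate the dose needed, though this format needs checking.

Book for three media: no B12, 1 µM B12, and B12 plus 1 mM methionine. Add a MetH-intact strain and a drug-free tube for every series. Two strains, three media and thirteen tubes, in duplicate, need 156 positions. Compare inhibitory concentrations across media only where the drug-free tubes grow.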